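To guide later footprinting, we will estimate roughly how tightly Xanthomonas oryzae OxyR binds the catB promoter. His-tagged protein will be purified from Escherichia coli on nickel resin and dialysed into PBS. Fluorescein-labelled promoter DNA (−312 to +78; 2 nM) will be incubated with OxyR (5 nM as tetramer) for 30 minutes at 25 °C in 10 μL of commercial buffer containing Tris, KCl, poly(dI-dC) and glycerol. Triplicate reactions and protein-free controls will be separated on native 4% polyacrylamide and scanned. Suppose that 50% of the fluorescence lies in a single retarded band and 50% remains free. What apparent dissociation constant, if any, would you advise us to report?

I'll follow the DNA first. Half of 2 nM is shifted, giving 1 nM complex and 1 nM free probe. A single retarded band is consistent with one tetramer per promoter, which leaves 4 nM of the 5 nM protein unbound. Depletion is therefore modest and easily corrected.

Next I follow the protein. During purification and dialysis without reductant, OxyR will probably oxidise in air. That form still binds DNA, but its affinity and footprint can differ from the reduced form's. Some protein may also be inactive, stick to the tube or occupy poly(dI-dC), and some complex may dissociate in the gel. These losses would make binding look weaker. If only half the protein were available, I would calculate 1.5 nM, which is still low nanomolar and would hardly change a footprinting plan.

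I would report an apparent dissociation constant of roughly 4 nM tetramer, from 4 nM free protein × 1 nM free DNA ÷ 1 nM complex. I would label it a single-concentration estimate for as-purified, presumably oxidised OxyR in this competitor-containing buffer at 25 °C. For footprinting under similar conditions, I would titrate through roughly 40–100 nM tetramer, keeping protein in excess over probe.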